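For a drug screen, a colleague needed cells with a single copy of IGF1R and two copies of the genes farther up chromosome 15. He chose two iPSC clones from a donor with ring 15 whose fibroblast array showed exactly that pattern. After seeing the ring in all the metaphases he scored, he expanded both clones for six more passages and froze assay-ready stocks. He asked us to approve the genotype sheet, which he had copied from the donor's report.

The deletion sits on a ring, and that ring has been through reprogramming and expansion since its content was measured. It may have shed large segments that banding missed. It may also have been replaced by a duplicated normal homologue, restoring two copies of IGF1R.

Before approval, he should run a SNP array on a vial of each frozen stock. He should calculate copies from each segment's calibrated log2 ratio L as C = 2 × 2^L, check for chromosome-wide loss of heterozygosity, and screen only stocks that show the intended dosage.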